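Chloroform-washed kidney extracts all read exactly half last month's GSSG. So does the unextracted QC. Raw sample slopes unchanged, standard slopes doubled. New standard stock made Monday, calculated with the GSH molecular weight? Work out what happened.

Monday's standards contain twice as much GSSG per nominal unit as the old ones. Unchanged sample slopes divided by a doubled calibration slope give exactly half, and the unextracted QC clears the chloroform wash.

Using the GSH molecular weight on Monday would do the opposite, though. Weighing GSSG as 307.3 rather than 612.6 g/mol gives a half-strength stock, halved standard slopes and doubled results. That mistake fits only if it was made in the old stock, in which case the new results are the correct ones.

My best bet is a change of convention. One GSSG yields two GSH, so if the old standards were labelled in GSH equivalents, which is what calculating with 307.3 effectively does, and Monday's are in molar GSSG, you get exactly this result. The other candidate is a twofold slip on Monday, such as half the intended volume or a missed 1:1 dilution. Compare both preparation records for mass, volume, molecular weight and units, and check that the spreadsheet divides by two only when converting GSH equivalents to GSSG.

To establish which stock is right, dilute each to a nominal 50 µM GSSG in phosphate buffer at about pH 7.5 with 150 to 200 µM NADPH and no DTNB. Read at 340 nm, add glutathione reductase and let the reaction finish. After blank correction, a true 50 µM gives a fall of 0.31 in a 1 cm cuvette. About 0.16 from the old stock means it was half strength or in GSH equivalents, while 0.62 from the new one means it is double strength. If the old stock is gone, testing Monday's alone will still decide it, or you can compare it with an independently weighed stock, allowing for salt form and water content.

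You shouldn't need to repeat the extractions. Recalculate the affected runs from their raw slopes, and reassign the QC target if it was set against a mislabelled stock.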